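If you studied protein complexes, you'd expect to see a kinase's effect by pulling down one subunit and measuring its partner. But Akt binds only a tiny share of its target complexes, and the untouched remainder drowns out a large change in those few. Whenever we average over bystanders, a strong local effect looks like almost nothing.

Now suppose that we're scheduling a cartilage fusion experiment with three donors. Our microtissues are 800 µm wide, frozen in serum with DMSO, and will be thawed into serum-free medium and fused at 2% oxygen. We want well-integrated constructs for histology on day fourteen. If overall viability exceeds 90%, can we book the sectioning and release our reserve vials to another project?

Notice that we'd be betting the schedule on an average that is mostly bystanders. The interior cells are our unbound complexes, and the surface cells are the few that matter, because they make the joints. Kill the outer 10 µm of these spheres and you still have about 93% viability. We could give away our reserves and discover two weeks later that nothing has integrated properly.

And this plan can kill those cells. Direct transfer removes DMSO and protein together, and the sudden loss of protein's osmotic pressure is presumably what does the harm. You get weaker staining and glycosaminoglycan-poor seams, which you can't count on extra culture to repair. So put staged washes into the schedule. Each 1 mL vial goes into 10 mL of warm, DMSO-free medium with 90% serum, then five minutes in 50%, five in 10%, and finally a serum-free wash. Keep the reserves until confocal imaging shows living surfaces and a pilot shows sound joints.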